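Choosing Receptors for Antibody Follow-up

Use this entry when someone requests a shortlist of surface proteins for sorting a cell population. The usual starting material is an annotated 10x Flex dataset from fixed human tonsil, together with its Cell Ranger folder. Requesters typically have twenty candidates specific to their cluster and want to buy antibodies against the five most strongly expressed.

The usual first move is to sort by gene total, which penalizes candidates carried by a single probe.

1. Calculate per-probe means across pooled real cells, including zeros, because totals can conceal hundredfold or larger gaps.
2. Divide by each gene's largest mean to expose weak probes.
3. Try excluding ratios under 0.2 and averaging the remaining probes per cell, then normalize. Averaging every probe would keep the penalty.
4. Verify that each leading probe labels the expected cells, since it could be off-target.
5. Compare both shortlists before ordering, because this rule of thumb may not improve accuracy.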